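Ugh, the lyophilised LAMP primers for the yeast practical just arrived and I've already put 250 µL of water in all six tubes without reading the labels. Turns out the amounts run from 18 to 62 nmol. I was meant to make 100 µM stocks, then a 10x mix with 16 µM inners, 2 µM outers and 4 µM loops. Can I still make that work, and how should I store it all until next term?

Yes, nothing is lost. Each stock's concentration in µM is its nmol multiplied by four, so yours run from 72 to 248 µM. Label each tube with its value and use them directly.

For 100 µL of 10x mix, work out the microlitres as follows:

- For FIP and BIP, divide 1,600 by each stock's concentration.
- For F3 and B3, divide 200 by each concentration.
- For each loop, divide 400 by its concentration.

Top up to 100 µL with nuclease-free water. A 72 µM FIP, for example, needs 22.2 µL. Even if all six were that dilute, they would total only 61 µL.

Freeze the stocks and class-sized aliquots of mix at −20 °C, away from yeast DNA and avoiding frost-free freezers. They'll easily last until next term.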